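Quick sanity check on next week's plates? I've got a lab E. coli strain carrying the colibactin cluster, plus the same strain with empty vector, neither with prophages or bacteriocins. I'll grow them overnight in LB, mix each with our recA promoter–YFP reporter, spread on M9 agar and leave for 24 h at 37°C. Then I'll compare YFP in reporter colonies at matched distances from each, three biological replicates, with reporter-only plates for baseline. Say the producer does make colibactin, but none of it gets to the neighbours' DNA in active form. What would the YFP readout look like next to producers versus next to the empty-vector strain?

You'd expect YFP to be the same beside both strains, close to the reporter-only baseline, with no gradient towards the producers. The recA promoter responds to DNA damage in the reporter itself, so colibactin that never arrives in active form gives no signal.

Could producers lyse more and spill something that induces it anyway? That would take a separate DNA-damaging agent. Ordinary cell debris isn't a meaningful SOS inducer, your strains have no prophages or bacteriocins to release, and the producers' ClbS protein limits self-damage in the first place. So the expectation holds: baseline YFP at every matched distance, with the usual scattering of spontaneously bright cells beside both strains.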